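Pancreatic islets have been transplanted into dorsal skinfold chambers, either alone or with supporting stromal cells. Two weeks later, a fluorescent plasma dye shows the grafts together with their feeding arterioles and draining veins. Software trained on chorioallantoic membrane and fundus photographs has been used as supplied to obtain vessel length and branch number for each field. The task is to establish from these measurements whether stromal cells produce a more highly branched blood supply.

These numbers arise when software converts bright vessels into centerlines and counts their meeting points. An unfamiliar, very wide vein may become several tracks with cross-links. If it gains k links of length d, the links add about 2k junctions but only kd of length. With small d, and repeated markers at real forks, branches can be inflated roughly tenfold while total length and the overall picture remain credible. That magnitude is weakly established and is no correction factor.

It follows that junctions need their own check, starting at the draining veins. Fix a capillary rule, and have one rater mark the widest vessels and a fine-vessel region in both groups before viewing overlays. Then zoom in and separately count junctions inside lumens, duplicates, artifacts and misses.

For automated count A and manual count M, let r = A/M. The apparent fold change equals the manual fold change times r_stromal/r_alone, so wider veins could imitate branching. Also plot M − A against (M + A)/2 for branches and length, since a falling trend rules out subtracting a constant. Frequent or unequal false junctions call for manual counts, retraining or validated length.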